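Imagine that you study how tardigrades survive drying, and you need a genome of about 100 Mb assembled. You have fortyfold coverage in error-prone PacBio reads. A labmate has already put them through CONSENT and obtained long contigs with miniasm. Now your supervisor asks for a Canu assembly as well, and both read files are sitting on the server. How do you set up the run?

Pick the raw file, and let Canu do its own correcting. Bypass that step with the CONSENT file, and you may get a tenth of the contiguity or less, and only two-thirds of your genome. Your labmate's success is no guarantee. Even miniasm can suffer from early correction, so try it on raw reads too, then polish.

We have little real-data evidence here, so compare contiguity, accuracy and total length yourselves. Use your actual tardigrade reads, because toy genomes can disguise the problem and simulations can crown the wrong winner.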